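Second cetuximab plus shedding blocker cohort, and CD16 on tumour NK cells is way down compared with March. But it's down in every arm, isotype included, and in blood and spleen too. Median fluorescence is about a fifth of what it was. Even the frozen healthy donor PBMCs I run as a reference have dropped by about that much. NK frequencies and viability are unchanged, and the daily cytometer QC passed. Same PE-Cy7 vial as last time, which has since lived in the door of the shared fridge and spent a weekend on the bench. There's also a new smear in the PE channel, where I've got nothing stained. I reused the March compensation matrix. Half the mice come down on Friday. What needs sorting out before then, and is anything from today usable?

Your PE-Cy7 has almost certainly degraded. Light and warmth break the tandem, which explains both the PE smear and the drop in your reference PBMCs.

Order or borrow a fresh vial of the same clone today, titrate it, and compare it with the old one on those PBMCs. Restored signal with little PE spill confirms it. Make new compensation with Friday's vial, and store it dark at the back of the fridge. If necessary, use the same clone in PE.

Today's NK frequencies and other markers are usable after recompensating with old-vial single stains. CD16 percentages may survive if the populations still separate, but comparisons between arms are only exploratory. Don't rescale intensities or pool them with March or Friday. Restain any spare cells, and include every arm on Friday.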